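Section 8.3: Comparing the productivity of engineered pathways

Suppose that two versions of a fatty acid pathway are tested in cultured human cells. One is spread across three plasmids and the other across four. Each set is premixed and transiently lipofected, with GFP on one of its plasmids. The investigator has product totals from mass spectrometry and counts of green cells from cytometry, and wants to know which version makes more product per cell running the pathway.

Give every plasmid its own reporter, and divide product by the number of live single cells positive for all of them. Set each threshold with a control omitting only that plasmid. Despite abundant DNA uptake, perhaps only half of expressing cells express all three plasmids, and a third all four, and extra DNA is unlikely to help. Dividing by green cells therefore understates both productivities, especially the four-plasmid version's, and could reverse their ranking. These proportions rest on limited evidence, so measure them for each pathway.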